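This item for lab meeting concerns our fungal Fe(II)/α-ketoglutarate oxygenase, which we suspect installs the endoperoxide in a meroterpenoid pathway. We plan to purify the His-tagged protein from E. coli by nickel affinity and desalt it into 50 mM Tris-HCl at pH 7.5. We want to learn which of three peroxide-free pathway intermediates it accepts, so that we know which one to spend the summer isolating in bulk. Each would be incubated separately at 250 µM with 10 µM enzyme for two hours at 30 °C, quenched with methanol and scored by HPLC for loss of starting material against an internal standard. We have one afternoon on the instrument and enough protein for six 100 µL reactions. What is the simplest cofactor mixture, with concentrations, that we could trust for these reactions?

We need iron, α-ketoglutarate and oxygen, so the real question is whether we can leave out ascorbate. With ferrous iron it can cleave peroxides and generate radicals, which makes omitting it tempting. But we are scoring loss of starting material, so destroying the product would not hide acceptance.

Omitting it could hide acceptance, though. Complete conversion takes 250/10 = 25 turnovers, and uncoupled cycles can strand the iron in the ferric state. Endoperoxide formation may also need an outside electron donor to quench the final radical, and desalted protein in Tris has no good one. A single turnover would consume only 10/250 = 4% of the substrate, which we could easily miss. Ascorbate therefore stays.

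Could iron and ascorbate consume an intermediate by themselves? Over two hours that is a real risk, and an internal standard would not reveal it. Matched blanks would, and they cost no protein.

Nickel carried over from the column could compete for the active site, but desalting removes free nickel and imidazole, and we will supply excess iron. Ferrous iron oxidizes readily at pH 7.5, which ascorbate counters. Peroxide from that cycling might damage the enzyme, but with modest iron and this much protein, catalase seems unnecessary for a first ranking.

Oxygen could run short. If each turnover uses one molecule for activation and another for the bridge, we need 2 × 250 = 500 µM, whereas air-saturated buffer holds about 230 µM. Shaking 100 µL in a 1.5 mL tube should replenish it amply.

Let's use 50 µM ferrous ammonium sulfate, 1 mM α-ketoglutarate and 2 mM sodium ascorbate in our Tris buffer, with fresh stocks, the organic ones neutralized and the iron added last. We can run each intermediate in duplicate, taking two precautions: shake with that headspace, and include one enzyme-free blank per intermediate, making 6 + 3 = 9 injections.

We can be fairly confident that a good substrate will show clear loss beyond its blank, provided the protein is active. That will identify what to isolate, though it will not prove that the product is an endoperoxide.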